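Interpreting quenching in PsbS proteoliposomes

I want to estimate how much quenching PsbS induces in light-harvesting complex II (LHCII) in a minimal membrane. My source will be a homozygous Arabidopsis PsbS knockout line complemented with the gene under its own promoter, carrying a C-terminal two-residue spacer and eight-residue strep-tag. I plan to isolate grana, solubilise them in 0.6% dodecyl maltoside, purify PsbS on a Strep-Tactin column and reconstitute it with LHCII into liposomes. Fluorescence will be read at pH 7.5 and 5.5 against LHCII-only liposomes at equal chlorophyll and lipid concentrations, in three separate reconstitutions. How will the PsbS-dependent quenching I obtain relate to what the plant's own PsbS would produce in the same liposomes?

I'll start with the protein as the plant makes it. The knockout background means that all the PsbS is tagged, and a C-terminal tag leaves the transit peptide and import route intact. Could those ten residues alter folding or contact with LHCII? They would have to disturb the four-helix core, the lumenal pH-sensing glutamates or a binding surface. A short, soluble extension at the stromal end lies across the membrane from those glutamates, so a large effect seems unlikely. Normal non-photochemical quenching in the complemented leaves, at comparable PsbS abundance, would confirm this cheaply.

Next I follow it through extraction. Isolating grana leaves some PsbS behind in other membranes, and solubilisation and the column lose more. That would bias the answer only if the recovered protein were a functionally different form. It is all one gene product, and its protonation and association can readjust in the new membrane, so I expect these losses mainly to cost yield.

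Then I ask what travels with it. Some antenna protein could co-purify and contribute its own fluorescence. To matter, it would have to supply an appreciable share of the final chlorophyll, which is unlikely after a washed affinity column and addition of bulk LHCII. A gel and an absorption spectrum of the eluate would reveal that much. In the liposomes, incomplete insertion and mixed orientation may limit the effect, but untagged protein would face the same limits.

I therefore expect your quenching to be about the same as the plant's own PsbS would give in those liposomes at the same incorporated PsbS-to-LHCII ratio, with more at pH 5.5 and little at pH 7.5. I would report it against the LHCII-only sample at each pH, alongside that ratio. It describes this minimal membrane and may well be smaller than the quenching in a leaf.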